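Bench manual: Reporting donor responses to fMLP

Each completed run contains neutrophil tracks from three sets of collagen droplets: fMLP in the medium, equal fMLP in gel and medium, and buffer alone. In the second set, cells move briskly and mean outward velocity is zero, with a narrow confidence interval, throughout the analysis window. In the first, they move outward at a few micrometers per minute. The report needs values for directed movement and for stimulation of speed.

Subtracting an equal-concentration control can underestimate chemotaxis when its cells drift outward, possibly because collagen adsorbs attractant and leaves a weak gradient. Here the control cells are motile and show no drift, so there is no hidden directional response to lose. Use the ordinary subtraction.

1. Analyze all sets with the same time window and frame spacing, because responses change over time and sampling affects apparent speed.
2. Find outward velocity by averaging the frame-to-frame change in distance from the droplet center and dividing by the frame spacing. Inward and outward steps then cancel unless cells favor a direction.
3. Subtract the equal-concentration velocity from the medium-only velocity for each donor. This gives chemotaxis against a reference whose cells are also stimulated.
4. Find speed as mean step length divided by frame spacing, and subtract the buffer value from the equal-concentration value. This gives chemokinesis.
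5. Report both differences with confidence intervals across donors, since donors are the independent units. Include the control's outward velocity, because it justifies the subtraction.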